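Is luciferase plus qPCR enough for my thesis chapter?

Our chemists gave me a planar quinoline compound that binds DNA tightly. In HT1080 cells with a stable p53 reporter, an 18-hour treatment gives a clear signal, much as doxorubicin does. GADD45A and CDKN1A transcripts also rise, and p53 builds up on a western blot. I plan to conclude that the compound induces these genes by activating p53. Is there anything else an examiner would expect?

An examiner should ask whether it still happens without p53. Some intercalators evict histones and activate both integrated reporters and endogenous targets that way, probably because stress promoters hold paused polymerase and easily displaced nucleosomes. Your two assays could share that cause, even while p53 accumulates. Doxorubicin damages both DNA and chromatin, so resembling it tells you little.

The first two steps matter most.

1. Run the reporter and qPCR in matched wild-type and p53-knockout cells. Pool several clones and confirm protein loss after drug treatment, because untreated cells contain little p53 anyway. Dominant-negative p53 gives an independent check.

2. Add etoposide or bleomycin, which leave nucleosomes intact and should activate the reporter only in wild-type cells. Add CBL0137 or aclarubicin, which should activate it in both.

3. Space doses tightly, for example 1.5-fold apart, since the response may rise and fall within about a threefold range. Use ethynyl uridine incorporation to detect global transcription changes.

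4. Normalize to cell number, then calculate treated divided by vehicle and treated minus vehicle for each genotype. Knockout can cut the baseline by hundreds of times, so identical fold changes can hide very different outputs. Make sure knockout readings exceed background.

5. If knockout abolishes induction, call it p53-dependent. If induction survives, report a p53-independent component, remembering that p53 may still contribute in wild-type cells and that targets can differ.

6. If it survives, look for histone loss from chromatin, FACT moving into the chromatin pellet, or a fading micrococcal nuclease ladder. In parallel, run comet assays and measure γH2AX and p53 serine 15 phosphorylation. These three should stay near baseline with chromatin damage alone.

This rests on a few compounds and human lines, and other groups' results are mixed, so see how the controls behave in your hands. Until then, write that reporter activity and target transcripts rose, with p53 dependence untested.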